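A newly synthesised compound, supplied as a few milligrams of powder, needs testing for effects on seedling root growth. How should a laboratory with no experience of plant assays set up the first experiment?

Start with a dose-response test on Arabidopsis Col-0, transferring young seedlings onto agar containing the compound. This takes about two weeks and separates effects on root growth from effects on germination. Practise once without compound first.

- Make a 50 mM stock in DMSO, or weaker if it won't dissolve, and freeze aliquots at −20 °C in the dark. At a molecular weight of 400, 2 mg gives 100 µL.
- Prepare half-strength Murashige and Skoog medium with 1% sucrose and 0.5 g/L MES. Adjust to pH 5.7 with KOH, add 1% plant-grade agar and autoclave.
- Sterilise about 300 seeds in 70% ethanol for one minute, then 1% sodium hypochlorite for ten. Rinse five times in sterile water, sow on plain medium in a clean hood and refrigerate for two days.
- Seal with micropore tape and grow upright for four to five days at 22 °C, with 16 hours of light at about 100 µmol/m²/s.
- Pour test plates at 0, 0.1, 1, 10 and 50 µM, adding compound at 50 °C and keeping DMSO at 0.1% throughout. Three 25 mL plates per dose use just under 2 mg. Include 0.1 µM 2,4-D as a positive control.
- Move eight to ten similar seedlings to each plate, lifting them under the seed leaves without squeezing. Mark each root tip on the plate's back at transfer and then daily.
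- Scan with a ruler on day five, and measure between marks in Fiji. Compare each day's growth with the DMSO control's on the same day, since a total can hide an effect that fades early.

Healthy controls should add roughly 5 to 10 mm daily. Treat each plate as one replicate, and note any precipitate, bleaching or changes in branching and root hairs. Repeat twice around the active dose.

If powder is very tight, use 24-well plates with 1 mL of liquid medium per well to find the active range first, although roots are harder to measure.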